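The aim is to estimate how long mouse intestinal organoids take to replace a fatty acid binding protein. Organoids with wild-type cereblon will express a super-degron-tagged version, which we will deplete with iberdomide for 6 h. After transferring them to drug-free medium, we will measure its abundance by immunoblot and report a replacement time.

Extrapolating from an early rise could report a recovery that never lasts. In several mouse lines, tagged EGFP climbs 3 h after withdrawal of 0.1 or 1 μM and retreats at 6 h, while 10 nM permits stable recovery near 70%.

Our protein and organoids may differ. We will therefore compare vehicle, 10 nM and 1 μM, washed identically, measuring target and reference separately at 0, 3, 6 and 24 h. We will estimate replacement time only from doses giving adequate depletion and no second fall.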